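A worm researcher would assume that a mutant which sleeps normally has lost nothing needed for sleep. However, the stock ceh-17 mutant has a deficit that emerges only after crossing to wild type, because its genetic background conceals it.

A biochemist similarly regards the plasmid pESC-LEU as a neutral carrier. Its overlooked transfer RNA gene reportedly reduces incorporation of a cross-linking amino acid, so real protein contacts can go unseen. Both standard tools bring something extra that erases a signal.

**Exercise**

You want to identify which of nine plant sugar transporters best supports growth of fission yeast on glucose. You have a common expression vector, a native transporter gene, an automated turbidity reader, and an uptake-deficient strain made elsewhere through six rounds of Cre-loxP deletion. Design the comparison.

**Solution**

The uptake-deficient strain is the trusted tool here, and differences between transporters are the signal at risk. If unrelated damage restricts growth, mediocre and excellent transporters will tie. Such ceilings occur in decarboxylase-negative baker's yeast, which justifies checking this strain without condemning it.

Before ranking, establish that the native transporter restores growth toward the wild-type rate. Compare exponential rates of the undeleted parent, the empty-vector host and the rescued host in one medium. If rescue falls far short, make only the required deletions in a healthy parent with Cas9, since there is no identified culprit to cut out as in the plasmid. Poor expression can also lower rescue, so repeat the controls. Once recovery is good, test all nine transporters in that host.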